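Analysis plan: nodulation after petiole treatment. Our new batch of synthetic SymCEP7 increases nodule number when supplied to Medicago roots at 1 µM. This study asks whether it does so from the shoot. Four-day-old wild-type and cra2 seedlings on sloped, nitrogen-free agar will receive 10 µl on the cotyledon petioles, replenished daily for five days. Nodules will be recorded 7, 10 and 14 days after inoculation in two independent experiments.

The primary comparison will be 10 nM against water in the wild type. Carrying over the root concentration would exceed the shoot's promoting range a hundredfold, probably because petiole treatment gives easier access to the receptor.

Wild-type groups of about 24 will receive water or one of seven tenfold levels from 1 pM to 1 µM. We predict gains from 10 pM through 10 nM, no detectable change at 100 nM, and reduced, delayed nodulation at 1 µM. Petiole dosing will begin at inoculation, since waiting a day may forfeit promotion. Root controls will begin 48 hours earlier.

Concentration will enter the count model as a factor, allowing for plate and experiment, because a monotonic curve cannot represent this change of sign. Contrasts with water will be two-sided. Early counts will assess delay.

If promotion is absent, we will examine lower doses before blaming delivery. Specificity will require that 10 nM fails to promote nodulation in cra2 and raises shoot miR2111 precursor expression at 48 hours only in the wild type.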